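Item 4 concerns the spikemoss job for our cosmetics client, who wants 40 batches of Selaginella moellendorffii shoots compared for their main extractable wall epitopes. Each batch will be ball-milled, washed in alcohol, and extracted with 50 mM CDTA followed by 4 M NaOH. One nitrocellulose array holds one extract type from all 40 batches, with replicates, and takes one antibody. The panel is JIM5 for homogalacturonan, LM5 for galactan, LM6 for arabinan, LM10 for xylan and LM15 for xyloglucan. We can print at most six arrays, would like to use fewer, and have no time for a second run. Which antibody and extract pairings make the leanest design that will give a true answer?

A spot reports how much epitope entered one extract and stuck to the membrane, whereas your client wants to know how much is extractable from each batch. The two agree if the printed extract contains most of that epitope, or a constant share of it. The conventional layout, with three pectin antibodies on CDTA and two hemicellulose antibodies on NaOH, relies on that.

Is there good reason to think that CDTA releases most of a spikemoss's pectin? Chelation frees the calcium-bound pool, but how much is held in other ways depends on the wall, and Selaginella is far removed from the flowering plants behind the convention. Chemistry alone leaves the matter open. It would even steer you away from JIM5 on NaOH, because alkali removes esters that contribute to recognition.

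Here you need something only an experiment could show, and the evidence for it is still slim. In spikemoss, all three pectin epitopes come out mainly in NaOH, and JIM5 still binds after 4 M alkali, although that is not dependable in every material. Why the pectin resists CDTA is unexplained. Xylan and xyloglucan also appear almost entirely in NaOH, so one extract carries the main pool for the whole panel. A sixth array with JIM5 on CDTA would display the contrast, but is optional for ranking the main epitopes.

Print five arrays, pairing JIM5, LM5, LM6, LM10 and LM15 each with the NaOH extract. Report relative epitope signals, and avoid reading JIM5 as a measure of native esterification.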